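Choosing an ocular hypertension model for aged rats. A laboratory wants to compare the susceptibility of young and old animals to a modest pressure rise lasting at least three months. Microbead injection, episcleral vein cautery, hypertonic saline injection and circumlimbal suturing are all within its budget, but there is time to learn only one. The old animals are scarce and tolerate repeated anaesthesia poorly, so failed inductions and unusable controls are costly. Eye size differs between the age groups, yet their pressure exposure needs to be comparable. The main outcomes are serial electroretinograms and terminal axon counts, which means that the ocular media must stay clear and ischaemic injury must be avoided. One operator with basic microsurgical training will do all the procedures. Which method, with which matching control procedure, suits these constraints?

Circumlimbal suturing is the best fit, with age-matched shams in which the suture is placed and immediately removed. It usually needs one short anaesthetic, suits basic microsurgical skills and leaves nothing in the optical path. A retained sham controls better for foreign material, but a loop that merely lies flat and admits forceps can cause sustained hypertension within three to five weeks, even in fully grown eyes. If you retain one, leave visible gaps above the conjunctiva and preset a rule, such as at least 80% of readings below 20 mmHg. Some will still fail. Leave fellow eyes untouched as a second reference.

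Under isoflurane with warming and analgesia, place 8-0 nylon about 1.5 mm behind the limbus, using five or six conjunctival anchors and avoiding the major episcleral veins. For induction, try that flat, nonconstricting fit first, since it avoids the initial pressure spike and its ischaemic risk. A third or more may not respond, and reliability in old rats is uncertain. If too few respond, tie tighter and adjust tension by rebound tonometry, which allows for differing eye sizes. Use one technique for both ages, since the injury may differ. Measure immediately, at one hour and the next day, and check retinal perfusion. Loosen the loop if vessels blanch or pressure stays above roughly 50 to 60 mmHg, using the lower limit for old rats.

Aim for a sustained rise of about 10 mmHg, timing the three months from its onset. Measure all groups awake twice weekly at a fixed hour, with occasional dark phase readings. Loops can tighten at either age, so include both peak and cumulative pressure in the analysis. Limit electroretinograms to baseline and every four to six weeks, and screen old animals for cataract before enrolment.

Learn on young rats, then pilot a few retired breeders, including shams, for the full three months before committing aged stock. Pressure can fade in some eyes, so use the pilot's success rate to set group sizes.

If sustained elevation proves unreliable, microbeads with saline-injected controls are the easiest fallback, although top-ups require anaesthesia and beads can obscure the media. Hypertonic saline is preferable when an experienced operator is available and outflow scarring is the desired mechanism, but pressures vary widely. Vein cautery suits shorter studies, since pressure often normalises within weeks and venous congestion complicates electroretinography.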